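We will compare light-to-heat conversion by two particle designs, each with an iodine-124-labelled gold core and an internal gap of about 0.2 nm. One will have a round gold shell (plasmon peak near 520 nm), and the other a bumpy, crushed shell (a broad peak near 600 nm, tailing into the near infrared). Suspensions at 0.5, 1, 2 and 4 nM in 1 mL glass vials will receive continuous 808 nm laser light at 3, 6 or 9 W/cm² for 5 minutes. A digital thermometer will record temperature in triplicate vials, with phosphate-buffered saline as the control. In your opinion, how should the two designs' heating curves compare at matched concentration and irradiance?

I start with what the thermometer responds to, which is all the heat deposited in the vial, so the particles' contribution depends on their absorption at 808 nm. A round shell peaking near 520 nm absorbs very little there, and its peak position suggests that the tiny internal gap adds no strong near-infrared mode. The crushed shell's tail reaches the laser wavelength. Some of that tail may be scattering, but I doubt it is enough to cancel the advantage.

What would I see if neither design absorbed? Water takes up roughly 2% per centimetre at this wavelength, and the glass and probe can add a little, so I would still expect several degrees of warming at the higher irradiances. The PBS vials capture that, provided the probe sits consistently outside the beam. Heat from iodine-124 decay is negligible.

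I also wonder whether the laser could smooth the bumpy shells and remove their absorption. With a generous cross-section of 10⁻¹¹ cm², each particle absorbs about 10⁻¹⁰ W at the highest setting. Water removes that so efficiently that the particle sits only around a thousandth of a degree above its surroundings. Melting is therefore out of reach. Slow smoothing in hot water is possible, but it is unlikely to erase the difference in five minutes, and a spectrum taken afterwards would show it.

So I expect the crushed shells to heat faster and reach clearly higher temperatures at every matched setting, with the round shells staying fairly close to PBS. The curves should rise steeply and then bend as heat loss grows. Heating should increase roughly in proportion to irradiance, and less than proportionally with concentration once much of the beam is absorbed. I would compare PBS-subtracted initial slopes, especially if the hottest vials approach boiling.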